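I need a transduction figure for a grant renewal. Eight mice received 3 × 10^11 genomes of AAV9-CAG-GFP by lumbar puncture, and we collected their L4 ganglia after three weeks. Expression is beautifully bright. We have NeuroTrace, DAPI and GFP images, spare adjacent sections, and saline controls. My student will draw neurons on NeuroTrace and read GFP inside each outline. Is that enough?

Add a search of the GFP channel. At this dose, some intensely green neurons can lack NeuroTrace staining, so your student would omit positives and understate transduction.

First draw the outlines blind, with GFP hidden, requiring a visible nucleus. Then overlay them on unsaturated GFP images and add unoutlined cells with neuronal size, shape and a nucleus. List doubtful profiles separately. Apply one threshold, taken from the saline ganglia, throughout.

For each mouse, report both 100 × P/N and 100 × (P + A)/(N + A). N is the original neuron count, P is its positives, and A is the added positives. This correction has not been validated and may prove small. A second neuronal marker can reveal cells lacking both signals.

Also look for damage, because satellite cell nodules can replace neurons. Record clusters of small, packed nuclei without counting them as neurons. Grade adjacent hematoxylin and eosin sections blind as normal, showing increased mononuclear cells, or containing nodules. Compare neuron numbers and sizes with controls. If you find lesions, write "percentage of surviving neurons" in the renewal.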